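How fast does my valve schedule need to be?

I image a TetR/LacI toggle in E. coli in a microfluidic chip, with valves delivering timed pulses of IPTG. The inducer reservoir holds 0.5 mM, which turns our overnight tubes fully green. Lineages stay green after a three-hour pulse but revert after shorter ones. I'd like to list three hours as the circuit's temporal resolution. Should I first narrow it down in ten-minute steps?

Change the reservoir concentration first. Finer timing could move your answer by minutes, whereas fivefold more inducer can sometimes bring hours down to about half an hour. Valves control when IPTG arrives, but a level that works overnight may inactivate LacI too slowly or incompletely during a brief pulse. That explanation is unproven, and the gain needs measuring on your chip.

Run 0.5, 1.25, 2.5 and 5 mM, each for 15, 30, 60 and 180 minutes, watching for slowed elongation. Flush thoroughly and follow several divisions in plain medium. A strain lacking the feedback repressor should go dark after the same treatment, or you may be seeing leftover IPTG or GFP. Count cells above a threshold set from uninduced lineages, since switched cells may be dim.

For each concentration, find the shortest pulse giving the fraction you need. Keep raising IPTG until it stops helping or harms growth, and then use your ten-minute steps. Check how long the state lasts, and quote duration together with concentration, fraction on and time since flushing.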